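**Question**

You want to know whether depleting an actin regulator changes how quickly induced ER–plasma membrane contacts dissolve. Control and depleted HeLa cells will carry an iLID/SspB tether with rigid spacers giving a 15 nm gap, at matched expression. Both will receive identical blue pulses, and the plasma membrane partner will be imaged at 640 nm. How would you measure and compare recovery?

**Model answer**

Reactivation during imaging can be dismissed because iLID does not respond to 640 nm light.

The lifetime of a junction with many cross-links can depend on their reach, probably through the number engaged. Thus longer rigid spacers produce larger, faster-forming contacts that recover more slowly and less completely, which could imitate a biological effect. To confound a comparison, however, spacer length must differ between groups. Here both carry the same tether, so an ordinary side-by-side comparison is valid.

Segment the plasma membrane partner by top-hat filtering and Otsu thresholding, excluding pre-existing intracellular puncta. Follow contact area fraction until it levels off, and fit each cell with an exponential decay to a free plateau. Compare half-times, ln2/k_off, across independent experiments, and attribute a reproducible difference to the depletion treatment.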